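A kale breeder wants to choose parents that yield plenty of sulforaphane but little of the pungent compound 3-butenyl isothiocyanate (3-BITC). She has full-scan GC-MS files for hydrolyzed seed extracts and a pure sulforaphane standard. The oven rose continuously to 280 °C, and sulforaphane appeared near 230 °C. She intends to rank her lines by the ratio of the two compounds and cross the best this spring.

Sulforaphane can decompose to 3-BITC while traveling through a hot GC column, so these peak areas may reflect the oven as well as the plant.

**1. How could that affect her choice?**

Column loss shrinks the sulforaphane peak, while any inlet breakdown adds to the natural 3-BITC peak. Either could make a good parent look poor.

**2. Would a tiny early 3-BITC peak in the standard clear the data?**

It would not, because that peak reports only on the inlet. She must examine m/z 113 throughout the standard's run. A broad rise just before sulforaphane, with the 3-BITC spectrum, reveals column loss.

**3. What should she do before crossing?**

She should keep the oven at 150 °C until sulforaphane has eluted, with a 225 °C inlet, a 20:1 split and a 250–290 °C transfer line. Cooling those two zones further would not protect the column. Once the standard shows no hump and under 1% breakdown, she can recalibrate with an internal standard, rerun and rank. The size of column loss is not well established, so running a few extracts both ways will show how much it mattered.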